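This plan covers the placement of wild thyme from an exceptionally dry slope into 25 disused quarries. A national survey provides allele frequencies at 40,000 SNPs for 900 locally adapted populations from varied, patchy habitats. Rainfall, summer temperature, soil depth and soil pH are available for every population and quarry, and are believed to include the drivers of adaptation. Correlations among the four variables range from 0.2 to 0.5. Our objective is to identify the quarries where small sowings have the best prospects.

The natural first choice is one latent factor mixed model containing all four variables. With only a few dozen populations, correlated predictors make its coefficients noisy, and separate fits can rank sites better. Our 900 populations are ample to distinguish these moderately correlated effects, so we will fit the standardized variables jointly. From the resulting effect matrix B for L SNPs, we will calculate each quarry's geometric genomic offset as dᵀBᵀBd/L, where d is its scaled environmental difference from the source. Quarries with the lowest offsets will receive priority.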